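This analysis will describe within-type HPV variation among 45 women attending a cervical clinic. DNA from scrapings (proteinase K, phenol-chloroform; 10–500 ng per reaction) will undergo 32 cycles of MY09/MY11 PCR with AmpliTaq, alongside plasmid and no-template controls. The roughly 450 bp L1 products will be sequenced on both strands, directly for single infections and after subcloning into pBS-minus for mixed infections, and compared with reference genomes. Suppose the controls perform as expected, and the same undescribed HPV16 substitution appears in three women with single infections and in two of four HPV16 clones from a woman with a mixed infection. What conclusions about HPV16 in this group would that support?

If this substitution later proved false despite good controls, the fault would lie in a step those controls cannot see. One candidate is copying error, because AmpliTaq does not proofread and each clone preserves a single product molecule. At roughly one error per 500 to 2,000 bases after amplification, stray changes in 450 bp clones are expected. However, the chance of a particular substitution in a given clone is only about one in a thousand or less, and here it appears in two of four. Direct sequencing also reads the population of molecules, so an error would have to arise in the first cycles from very few templates, identically in three women. That is not a credible explanation.

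The other candidate is transfer between specimens during collection or extraction, which a no-template PCR control would miss. Transferred DNA would have to dominate the HPV16 sequence in several specimens, while general reagent contamination is already made unlikely by the clean blanks. Nothing described suggests this, and even then the sequence would probably have come from a real infection. Re-extraction would be worthwhile chiefly if the samples were weak positives processed together.

The results would support a real, previously undescribed HPV16 L1 variant shared by four of the 45 women. The two clones lacking it suggest that the fourth woman also carries a second HPV16 variant, although four clones cannot establish their proportions. Sharing one substitution in this fragment does not demonstrate identical genomes, a transmission link or any functional effect.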